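Sort things by one property, and those that share it will pass for a single thing.

An antibody fragment purified from cattle plasma can leave a sizing column as one handsome peak. Travelling inside it are the animal's own antibody light chains, paired to nearly the same size, which take a sharper gel to reveal.

A stock of bacteria-infecting viruses can likewise band at one density and look uniform under the electron microscope, yet hold two kinds. Sequencing tells them apart. In each case, apparent purity reflects the limits of the sorting.

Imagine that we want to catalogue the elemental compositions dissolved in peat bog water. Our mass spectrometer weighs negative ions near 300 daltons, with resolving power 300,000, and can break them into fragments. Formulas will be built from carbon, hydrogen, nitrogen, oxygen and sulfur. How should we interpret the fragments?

Here the sorting property is mass, and ions about a thousandth of a dalton apart merge. Limited evidence indicates that a symmetrical peak with one formula, especially a sulfur formula, can also hold ions containing phosphorus, chlorine or fluorine. The catalogue would miss them.

Fragments offer the second view, provided that those disagreeing with the formula are kept. After recalibration, subtract each fragment's measured mass from its candidate parent's. Compare the gaps, within 0.2 millidaltons, with known losses that include the omitted elements. Where those match repeatedly, and more often than decoy losses, flag the peak and assign it again with the larger set of elements.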